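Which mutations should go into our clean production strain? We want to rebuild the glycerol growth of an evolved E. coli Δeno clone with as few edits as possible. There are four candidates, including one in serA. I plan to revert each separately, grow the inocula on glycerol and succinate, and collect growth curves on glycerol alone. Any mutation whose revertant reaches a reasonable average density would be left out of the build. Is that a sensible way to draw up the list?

That rule could discard the edit you need most. In one glycerol-evolved Δeno background, serA revertants from glycerol-containing inocula can grow because they carry different, new serA mutations. The likely reason is that glycerol lets such suppressors expand while the inoculum grows. Washing does not prevent it, and an average makes a few escaping cultures resemble moderate growth in all of them. The main fix is to prepare the inocula on xylose plus succinate.

1. Use that medium for the serA revertant, which should then stay flat on glycerol for at least five days.
2. For the other three genes, the swap is the best bet but needs a check. Split revertant and parent colonies between both media, wash, and plate known cell numbers on glycerol-only and permissive agar. Adopt xylose where it eliminates early revertant colonies, leaves revertants viable and lets the parent grow well. Your old medium is fine for revertants that consistently stay flat after it.
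3. Start about eight verified colonies per revertant separately, with parent controls. Use M9 with 40 mM succinate, and try xylose at 5 to 10 mM.
4. Wash three times in carbon-free M9, pelleting at 6,000 × g for three minutes.
5. Dilute to OD600 0.01 in M9 with 20 mM glycerol, adding succinate to parallel wells as a viability control.
6. Record at least five days of growth and inspect every curve separately.
7. Sequence the full length of the restored gene in each growing revertant culture. Erratic growth points to suppressors even when the original site is still wild type.
8. Should escapes continue, first try restreaking to single colonies without glycerol, with minimal passaging. Check maintenance media and freezer stocks, which can contain it.

Put a mutation in the build when its revertants are alive but fail to grow beside a growing parent. Leave it out of your first build only when they grow uniformly without new mutations.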